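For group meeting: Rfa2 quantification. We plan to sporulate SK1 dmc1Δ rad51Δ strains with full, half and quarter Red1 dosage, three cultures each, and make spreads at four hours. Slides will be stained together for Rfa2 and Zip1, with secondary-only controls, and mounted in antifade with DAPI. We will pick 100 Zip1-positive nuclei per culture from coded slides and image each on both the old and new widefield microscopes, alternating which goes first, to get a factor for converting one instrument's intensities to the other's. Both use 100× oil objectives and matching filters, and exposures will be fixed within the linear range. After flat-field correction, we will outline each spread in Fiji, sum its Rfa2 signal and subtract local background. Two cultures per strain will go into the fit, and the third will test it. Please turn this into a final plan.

Our conversion factor assumes that a nucleus reaches the second microscope much as it reached the first. Some Rfa2 fluorophore will bleach, but antifade limits that, and alternating the order shares the loss between instruments. Some Rfa2 will wash away during spreading, and choosing Zip1-positive nuclei may select differently at low Red1. Those could affect strain comparisons, but both microscopes see the same nuclei, so the calibration survives.

The DAPI also travels between microscopes, and it may not arrive unchanged. Under UV, particularly in glycerol mountants, some converts to forms that emit green and, to a degree, red. If we find and focus on spreads using DAPI, we risk creating signal in the Rfa2 channel. It would sit on the chromatin, inside our outline, where local background subtraction cannot remove it. Secondary-only slides would reveal it only if they received the same illumination beforehand.

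Would alternating rescue us here too? It would share the extra light between instruments, but that light follows DNA and UV dose, so it would distort Rfa2-dim nuclei most, and unequally if the lamps differ. Our third cultures would carry the same error and could appear to validate the factor. We can't tell how large this would be, and with a far-red Rfa2 label it should be negligible, but avoiding it costs little.

We'll keep the cultures, staining, alternation and held-out test as planned, but find and focus on nuclei in the Zip1 channel, with no DAPI excitation on a slide until all its Rfa2 images have been collected on both microscopes. Any DAPI images needed for outlines will come last, from saved positions.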